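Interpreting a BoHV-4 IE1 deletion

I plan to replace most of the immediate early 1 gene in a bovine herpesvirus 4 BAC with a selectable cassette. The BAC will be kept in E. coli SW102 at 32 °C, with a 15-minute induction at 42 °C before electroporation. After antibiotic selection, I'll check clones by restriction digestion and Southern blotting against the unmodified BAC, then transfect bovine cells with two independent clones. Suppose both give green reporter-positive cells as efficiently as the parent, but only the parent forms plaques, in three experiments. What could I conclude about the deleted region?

An unintended rearrangement could also abolish plaques, since the BAC is large and contains repeats. However, SW102 is recA-deficient and its Red functions are repressed at 32 °C. The 15-minute induction lasts less than one bacterial generation, against dozens of generations of repressed growth. Digestion and blotting should reveal most changes above roughly a few hundred bases to a kilobase. Even if a generous 5% of screened clones carried a hidden lethal change, two independent clones would both do so only about 0.25% of the time.

Poor delivery is also unlikely. Equal numbers of green cells show comparable transfection, and with roughly hundreds to thousands of such cells per well, even a tenfold reduction should leave some plaques if the parent yields dozens.

The deletion could additionally disturb overlapping or neighbouring transcripts, as could the cassette. That limits attribution to the IE1 protein, but still places the defect at this locus.

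The reasonable conclusion is that the deleted region is required for productive, plaque-forming growth in these bovine cells, with loss of IE1 the likeliest cause. The blocked stage remains unknown. A revertant would formally exclude distant changes, and rescue by IE1 supplied in trans would assign the requirement to its product.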